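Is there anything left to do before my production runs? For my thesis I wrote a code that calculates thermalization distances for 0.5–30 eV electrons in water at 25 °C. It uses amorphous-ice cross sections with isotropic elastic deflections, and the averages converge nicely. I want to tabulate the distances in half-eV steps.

Change the elastic data first. Isotropic sampling suits those momentum-transfer values, but ice scatters too weakly to represent liquid water, stretching distances especially below 20 eV. No single multiplier cures your whole range. Load liquid-microjet mean free paths, use σ_el = 1/(nλ_el) with n = 33.4 nm⁻³, and sample their paired angular distributions. Reports differ between labs, so confirm the change against both photoinjection distances (below 2.5 eV) and radiolysis separations (about 7–8 nm root-mean-square at 8–14 eV).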